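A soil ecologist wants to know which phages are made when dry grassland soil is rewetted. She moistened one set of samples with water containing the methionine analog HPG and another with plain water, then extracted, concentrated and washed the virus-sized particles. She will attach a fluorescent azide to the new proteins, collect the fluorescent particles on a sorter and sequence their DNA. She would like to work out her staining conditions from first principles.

Give the click reaction about six hours, with oxygen excluded and very little dye. This choice follows from what the detector sees.

A particle's specific signal is roughly N × f × b, where N counts accessible HPG residues, f is the fraction reacted and b is the brightness per dye. A cell has such a large N that incomplete labeling after 30 minutes usually suffices. A phage has a tiny N, so you must raise f without raising background.

Extra dye would speed labeling but probably also sticks nonspecifically. Therefore hold AF647-picolyl-azide at 0.1 µM and let time raise f. Time helps only while Cu(I) survives, so bubble every solution with argon and supply 0.5 mM CuSO₄, 2.5 mM THPTA and 25 mM sodium ascorbate, plus 25 mM aminoguanidine to trap reactive byproducts. Incubate sealed, with minimal headspace, in darkness at room temperature. Removing oxygen should also protect DNA for amplification.

This argument does not establish an optimum for soil. Run both extracts for 30 minutes and six hours, then compare labeled-to-control separation at unchanged settings.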